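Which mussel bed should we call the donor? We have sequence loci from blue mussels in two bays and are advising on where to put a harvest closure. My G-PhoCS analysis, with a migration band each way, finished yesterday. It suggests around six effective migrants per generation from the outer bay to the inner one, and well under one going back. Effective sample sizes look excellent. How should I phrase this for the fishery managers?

For now, tell them: "Gene flow between the bays appears high, but its exact amount and direction are unresolved."

Once either estimate passes about one migrant per generation, restarting G-PhoCS with a new seed may swap your donor and recipient. The likely cause is that such thoroughly mixed populations fit several migration histories. A chain can sample one of them beautifully, so your effective sample sizes do not settle the matter. Distrust the small return rate too.

Get at least three independent runs. For each, calculate Nm = M × θ / 4, using the scaled migration rate and the receiving bay's θ. List them all, and never merge conflicting chains.

If direction matters for the closure, simulate sequences with your population sizes, split time and sampling, under both one-way and equal exchange at Nm of 0.01, 0.1, 1, 2 and 10. Analyse those repeatedly with your real settings. Name a donor only if your runs agree, known directions are recovered, and equal exchange comes back equal. This also tests the cutoff, which rests on limited evidence.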